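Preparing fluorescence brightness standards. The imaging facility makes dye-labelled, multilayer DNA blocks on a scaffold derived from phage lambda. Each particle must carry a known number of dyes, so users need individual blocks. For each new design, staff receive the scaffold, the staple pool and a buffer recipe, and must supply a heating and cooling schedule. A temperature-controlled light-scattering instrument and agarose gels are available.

Folding roughly doubles a scaffold's mass while free staples scatter little, so scattering reveals when blocks form.

1. Denature at 67 °C, then record static intensity for 30 minutes per degree while cooling. Faster cooling shifts the apparent window downward.
2. Note which steps rise strongly and their plateau times. These set your dwells, often totalling only 1–4 hours.
3. For production, hold 15 minutes at 67 °C, run those steps, and chill quickly to 4 °C. Longer warm incubation appears mainly to add multimers.
4. Check by gel and imaging, because aggregates also scatter.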